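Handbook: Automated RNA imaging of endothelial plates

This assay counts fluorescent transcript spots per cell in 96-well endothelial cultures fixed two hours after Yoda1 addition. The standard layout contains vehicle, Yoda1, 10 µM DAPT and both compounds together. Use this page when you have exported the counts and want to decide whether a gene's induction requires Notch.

1. Mark losses of a quarter or a third as unresolved. DAPT can lower Yoda1-evoked calcium entry by roughly 30%, which could reduce spot counts independently of Notch.
2. Add wells with 5 µM GI254023X, with and without Yoda1. This ADAM10 inhibitor can interrupt the pathway without measurably disturbing entry. Verify the block by blotting cleaved Notch1 at 30 minutes.
3. Run a live fura-2 sister plate with identical dosing and timing. The 30% estimate has been little tested and is no correction factor.
4. Integrate each baseline-subtracted 340/380 trace across a fixed window, long enough to capture sustained entry. Subtract the corresponding unstimulated control and report 1 − (inhibitor area / vehicle area). This shows how much upstream signal each drug removes.
5. Never deduct that fraction from the loss of spots, because transcription need not follow calcium proportionally.
6. Score a gene as pathway-dependent only when a calcium-sparing treatment also lowers induction. Before naming Notch1, confirm by knockdown and recheck calcium, since both proteases cut other proteins.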